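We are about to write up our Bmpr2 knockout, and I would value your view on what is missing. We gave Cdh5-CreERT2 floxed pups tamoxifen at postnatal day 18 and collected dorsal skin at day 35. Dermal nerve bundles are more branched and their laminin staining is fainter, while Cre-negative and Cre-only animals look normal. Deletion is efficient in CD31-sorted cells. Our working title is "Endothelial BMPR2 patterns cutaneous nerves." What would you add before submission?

Your title needs a second driver. The perineurial cells wrapping those bundles express enough Cdh5, the VE-cadherin gene, to be recombined in your mice. Your controls cannot tell their contribution from that of vessels, and your sort excluded them. Perineurial loss of Alk1 can reduce laminin and increase branching, but that narrow evidence does not settle what Bmpr2 does.

Start breeding Krt19-CreERT with your floxed allele and a sensitive reporter now. It hits scattered perineurium and no skin vessels, so score branch points per reporter-positive nerve in mutants and reporter-carrying controls. Match hair cycle stages, since nerves remodel with them, and confirm that follicles, also targeted, look and cycle normally. Reproducing your phenotype would implicate perineurium. Failure might only mean too few cells were hit, so keeping "endothelial" requires a line proven to spare the sheath.

While you wait, repeat your Cdh5 induction with the reporter and look for labeled CD31-negative tubes around axon bundles. Sort by reporter and measure Bmpr2 expression and deletion in cells with Krt19 and Slc2a1 but no Pecam1.

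If you submit sooner, say "BMPR2 in Cdh5-expressing cells" and state that the two contributions remain unresolved.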